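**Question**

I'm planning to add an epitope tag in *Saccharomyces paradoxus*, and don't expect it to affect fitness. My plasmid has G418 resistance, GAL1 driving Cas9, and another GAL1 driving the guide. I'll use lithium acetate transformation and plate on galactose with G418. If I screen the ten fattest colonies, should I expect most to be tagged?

**Best answer**

You're treating good growth under selection as evidence that a whole construct works. But cells need only satisfy the selection, and those that do so without the costly parts can flourish. Through a possibly different mechanism, the bacterium *Rhodopseudomonas palustris* can grow in kanamycin while most cells apparently lack the plasmid.

Your costly parts are the nuclease and its guide. Recombination between the matching promoters could disable them and leave G418 resistance, so I suspect your ten would be disproportionately untagged, making the guide look bad.

In *S. cerevisiae*, two-GAL1 plasmids tend to yield large, poorly edited colonies, probably for that reason, and you pick small even for harmless tags. Single-GAL1 plasmids offer no such rule. For your species, check it. Plate thinly, wait until small colonies can be picked, and run PCR from outside the donor arms on about ten of each size. If the pattern carries over, more of the small ones should be tagged. Sequence the clean positives.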